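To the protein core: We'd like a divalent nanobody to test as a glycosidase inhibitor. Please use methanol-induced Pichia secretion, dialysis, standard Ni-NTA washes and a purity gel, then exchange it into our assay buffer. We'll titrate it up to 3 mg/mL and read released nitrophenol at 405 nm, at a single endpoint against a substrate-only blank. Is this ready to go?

Imidazole can inhibit glycosidases, but your final buffer exchange deals with that familiar concern.

Our hesitation is that you'll add increasing amounts of something that your blank lacks. Whatever is bound to a reagent gets titrated along with it, so its signal can pass for a dose response, and a gel won't warn you about nonprotein cargo.

Nanobodies from this yeast can retain a yellow pigment even after imidazole and high-salt washing. It hasn't been shown to spoil assays, but it absorbs near 400 nm, so we suspect it would be read as extra nitrophenol. Inhibition would look weaker at the top doses, and you might discard a modest inhibitor. Wells containing nanobody without enzyme would reveal any such contribution.

We suggest adding two washes before elution: 20 column volumes of buffer with 1% lauryldimethylamine N-oxide (LDAO), and 30 with no detergent. Unlike Triton X-100, LDAO takes the pigment off immobilized nanobodies without noticeably taking protein too. We would pilot yours both ways and compare binding and spectra. Because your enzyme could be sensitive to detergent, we would also measure leftover LDAO, and send the batch once its absorbance at 350–500 nm is undetectable.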